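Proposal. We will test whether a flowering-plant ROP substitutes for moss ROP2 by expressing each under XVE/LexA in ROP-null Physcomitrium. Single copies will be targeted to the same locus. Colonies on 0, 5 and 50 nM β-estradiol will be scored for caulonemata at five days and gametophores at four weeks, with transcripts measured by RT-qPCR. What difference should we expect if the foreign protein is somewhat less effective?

Review. Position effects would be most reviewers' objection, but the shared locus answers it. My concern is that two unmapped responses are being compared at only a couple of settings. Curves that rise in different places can look identical when sampled only after both have risen, or before either has.

Both proteins might rescue well at 5 nM, making the weaker seem fully equivalent. Alternatively, 50 nM might induce these lines too little, and a working protein would be dismissed.

ROP2 rescue can progress from null to nearly normal below 1 nM, and doubling the dose can change the developmental state. Yet some lines need 1 µM for full induction, and the variation is unexplained. Please test both constructs at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and at 1 µM before reporting limited or failed complementation. Any gain in expression or rescue there calls for a further series from 1 nM to 1 µM. Locate each line's thresholds by the dose at which each structure first appears, since RT-qPCR may not separate the low treatments, but compare expression wherever it is measurable before attributing a difference to the proteins, because the same dose can leave one transgene below the combined native ROP level and drive another far above it.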